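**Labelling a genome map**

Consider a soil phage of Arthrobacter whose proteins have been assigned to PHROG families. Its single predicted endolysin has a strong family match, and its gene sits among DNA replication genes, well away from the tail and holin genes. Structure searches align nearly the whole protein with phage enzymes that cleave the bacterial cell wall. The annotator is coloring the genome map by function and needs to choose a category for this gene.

Renaming this gene hastily because of its location would remove a well-supported lysis enzyme from the map. Phage genomes are mosaic, and an unusual position is not sufficient grounds for rejecting a label.

Rejection is warranted when several kinds of evidence converge on another function. A family score measures resemblance, so a misnamed family can yield confident errors. The September 2021 PHROG release, for example, calls phrog_800 a small terminase subunit. Kuttervirus already has a terminase pair elsewhere, however, and both the neighboring nucleotide metabolism genes and the structural matches favor a deoxynucleoside kinase. That inferred function should replace the label regardless of the score.

In the Arthrobacter phage, the decisive fact is that nearly the entire protein matches cell wall cleaving enzymes. The structural evidence therefore agrees with the family name and offers no replication function to put in its place. No second gene competes for the role either. The annotator should retain "endolysin", note the database release and supporting match, and color the gene as part of lysis.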